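Apply a voltage across a liquid crystal, and a laser focused inside it shifts and blurs. The voltage turns the molecules, as intended, but also changes the refractive index. Raman signals then change by different amounts at different depths, even where the molecules turn about equally.

In developing fly wings, excessive growth signalling through TOR lowers two standard markers of the gene regulator Yorkie, although its transcriptional activity shows no detectable fall. Possibly a cell-death response suppresses both. The mechanisms are unrelated, but each treatment has its own route to the readout.

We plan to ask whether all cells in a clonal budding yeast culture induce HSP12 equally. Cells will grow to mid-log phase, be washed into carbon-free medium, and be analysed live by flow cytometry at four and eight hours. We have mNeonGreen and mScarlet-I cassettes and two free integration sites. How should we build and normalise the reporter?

Starvation also alters the surroundings in which the signal is made, and where such a change is uneven, equal responses look unequal. Individual cells here correspond to depths in the crystal, and fluorescence to the Yorkie markers. Without glucose, a subset of yeast acidifies strongly. Probably for this reason, mNeonGreen fades while mScarlet-I holds up, although their commonly quoted pKa values are close. A green reporter over a red reference would invent a class of poor responders, and reversing the colours would invent strong ones.

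Drive mScarlet-I from the HSP12 promoter and let cell size be the reference. After excluding doublets and budding cells, divide red fluorescence height by forward-scatter height. Confirm induction with heat shock, and starve constitutive controls for both proteins alongside, checking that red follows scatter and that red over scatter remains a single population.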